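Lung organoid differentiation is meant to supply the cells that carry out gas exchange. Withdrawing growth signals while inhibiting LATS kinases gives strong markers, but adult organoids can become compact and hard to separate into living cells. Nobody knows why. Keeping the growth medium gives a more mixed but workable population.

The general point is that the strongest treatment can improve one measure of quality while shrinking the usable harvest.

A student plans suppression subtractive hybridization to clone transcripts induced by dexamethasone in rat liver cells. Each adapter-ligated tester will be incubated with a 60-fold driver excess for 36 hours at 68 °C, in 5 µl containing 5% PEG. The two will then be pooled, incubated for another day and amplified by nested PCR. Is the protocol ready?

The cases share a pattern, though not a known mechanism.

| Part | Organoids | Subtraction |
|---|---|---|
| Strong treatment | Withdrawal plus inhibitor | 36-hour first hybridization |
| Apparent gain | Strong markers | Fewer shared cDNAs |
| Needed afterwards | Intact cells | Hybrids with both adapters |

Those hybrids form after pooling, from tester that is still single-stranded. By 36 hours so little remains that annealing barely proceeds. At constant PEG, first steps longer than roughly 18 hours can yield nothing amplifiable, so the student may have nothing to clone.

The protocol needs changing, but unlike the organoid grower, the student can keep the strong treatment. It pays off as long as the second hybridization is accelerated. Pool without denaturing, add 2.5 µl of 55% PEG to the 10 µl to reach 15%, and incubate for 24 hours. Confirm that product forms before measuring enrichment, and don't rely on extra PCR cycles.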